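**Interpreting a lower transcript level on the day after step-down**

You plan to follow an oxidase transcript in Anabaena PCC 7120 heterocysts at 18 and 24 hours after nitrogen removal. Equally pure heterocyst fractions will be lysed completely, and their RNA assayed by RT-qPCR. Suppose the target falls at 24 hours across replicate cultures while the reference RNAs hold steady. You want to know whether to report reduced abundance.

**Diagnosis:** A loss at 24 hours is suspect when it comes from FISH on intact, ethanol-permeabilized heterocysts. There, cox2 signal vanishes at that age and returns by 48 hours, so later samples and a probe-access control are needed. Your assay uses RNA released by complete lysis, and nothing has to enter a cell. The steady references also argue against a general loss of RNA.

**Action:** Normalize to the reference RNAs as usual, and report that the transcript is less abundant at 24 hours than at 18.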